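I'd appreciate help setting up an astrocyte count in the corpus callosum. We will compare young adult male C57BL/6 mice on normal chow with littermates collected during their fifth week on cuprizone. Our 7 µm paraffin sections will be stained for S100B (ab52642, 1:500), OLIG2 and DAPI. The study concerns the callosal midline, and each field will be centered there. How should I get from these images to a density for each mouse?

S100B counts run into trouble in the lateral corpus callosum, where this staining can miss a third or more of GFAP-positive cells. Your fields are at the midline, where your protocol labels nearly all of them in both untreated and demyelinating mice. You can go ahead with S100B.

1. Choose matching front-to-back levels in all mice, and use the same field size and imaging settings.
2. Hide the group identities, outline the callosal tissue in each field, and measure its area.
3. Detect S100B-positive cell bodies containing a DAPI-stained nucleus, using one rule for cells that touch the field's edges.
4. Exclude cells with OLIG2-positive nuclei, because S100B also labels oligodendrocytes in healthy and demyelinated tissue. This co-stain is a reasonable first remedy, so inspect some fields from each group to see that it separates the cells clearly.
5. For each mouse, divide the total remaining cells by the total area sampled.

Compare the groups with each mouse as one observation, and report midline S100B-positive, OLIG2-negative cells per square millimeter.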